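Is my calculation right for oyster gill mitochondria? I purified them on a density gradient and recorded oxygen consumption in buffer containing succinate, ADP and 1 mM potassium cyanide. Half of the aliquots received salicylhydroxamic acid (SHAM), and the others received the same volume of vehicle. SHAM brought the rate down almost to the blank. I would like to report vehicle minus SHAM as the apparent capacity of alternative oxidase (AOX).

Go ahead and subtract. That calculation misleads when SHAM is given alone, particularly to intact, unstressed animals, where it can drive oxygen consumption upward. Your mitochondria are purified, and your buffer already blocks cytochrome oxidase with cyanide. Your difference is therefore rate(cyanide) − rate(cyanide + SHAM), exactly what apparent capacity means. Keep that label, since the number does not show how much AOX runs without inhibitors. Drug responses differ among labs, so confirm that your SHAM dose is the lowest giving full suppression.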